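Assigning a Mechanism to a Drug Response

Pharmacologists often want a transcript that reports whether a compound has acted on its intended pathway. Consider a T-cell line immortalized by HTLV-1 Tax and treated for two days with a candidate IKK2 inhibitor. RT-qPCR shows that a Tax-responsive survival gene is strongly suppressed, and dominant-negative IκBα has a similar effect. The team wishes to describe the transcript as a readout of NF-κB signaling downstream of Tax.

That description requires evidence that the transcript falls while Tax protein is held equal. Tax activates NF-κB, but NF-κB also stabilizes Tax in T cells. Prolonged inhibition can remove most of the protein, pulling down even genes that Tax controls by other routes. Genetic blockade and NF-κB-defective Tax variants carry the same liability, so they offer no independent confirmation. Tax mRNA may also decline, but it can greatly understate the loss, and an NF-κB-independent promoter does not prevent it.

Begin with a quantitative Tax immunoblot of the very cultures assayed for RNA. The effect has not been found consistently across laboratories and must be checked in each line.

Where Tax is depleted, obtain a matched comparison. In a transfectable, Tax-negative T-cell line, construct a curve of target induction against measured Tax, varying the plasmid at constant total DNA. Inhibited samples lying well below a clearly induced part of this curve indicate an additional requirement for NF-κB. In the immortalized line, sample soon after dosing. A drop in nascent target RNA that precedes any drop in Tax supports the same interpretation.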